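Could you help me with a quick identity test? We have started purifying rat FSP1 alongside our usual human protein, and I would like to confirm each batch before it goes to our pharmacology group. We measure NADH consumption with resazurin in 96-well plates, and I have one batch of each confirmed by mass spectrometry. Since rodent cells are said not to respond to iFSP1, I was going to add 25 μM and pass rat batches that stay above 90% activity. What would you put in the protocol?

Measure the rat enzyme's sensitivity before adopting that cutoff. Resistance in rodent cells does not guarantee resistance after purification. In this type of assay, iFSP1 inhibits mouse FSP1 with an IC50 of roughly 13 μM, against 0.33 μM for human, so 25–30 μM suppresses both substantially. If rat behaves like mouse, you would discard every good batch. The mouse figure has a single source and may not carry over to rat.

Run both confirmed batches through about 0.01–100 μM iFSP1, staying within its solubility and using your routine substrate concentrations. Express blank-corrected rates as fractions of the solvent control, and fit 1/[1 + ([I]/IC50)^h], letting the slope h vary.

Put √(IC50 human × IC50 rat) in the protocol as the test concentration. A mouse-like curve would place it near 2 μM, where the rodent enzyme keeps most of its activity and the human enzyme loses most. Repeat on separate days with both references to establish passing ranges. If those ranges overlap, or a batch falls between them, use intact mass.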